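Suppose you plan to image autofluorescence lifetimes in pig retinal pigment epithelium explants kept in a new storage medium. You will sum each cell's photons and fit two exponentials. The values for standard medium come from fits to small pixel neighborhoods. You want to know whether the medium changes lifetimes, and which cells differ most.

**Would longer lifetimes implicate the medium?**

Not by themselves. In healthy human pigment epithelium, whole-cell fits give longer mean lifetimes than neighborhood fits, even when both fit well.

**What should you check?**

Labs' results differ, and photon count and algorithm can matter. Fit several explants both ways, and compare half-recordings for repeatability.

**What should you report?**

Process both media identically, at similar counts. Average fitted components over images, since they repeat poorly in single human cells. Unless your fits prove repeatable, identify unusual cells by phasor coordinates, each decay's normalized cosine and sine transforms.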